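When does a weak antibody signal mean that little is there? In sections of developing oat grain, an antibody to the wall polysaccharide xylan leaves several cell layers almost blank. After alkali treatment they label strongly. The xylan is there throughout, probably covered by acetyl groups that alkali removes.

Likewise, small antibodies that grip the purified blood protein C1r can barely detect it in serum, where it is plentiful. Its partners in a calcium-dependent complex probably hide it, and removing calcium restores detection. In both cases, taking something away raises the signal without adding any target.

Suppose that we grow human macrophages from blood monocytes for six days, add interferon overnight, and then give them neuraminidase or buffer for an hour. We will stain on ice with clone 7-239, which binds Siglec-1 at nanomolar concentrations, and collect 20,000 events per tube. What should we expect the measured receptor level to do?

A single binding site is standing in for amount, while the treatment alters its surroundings. Probes count only the sites they can reach, so the more heavily covered sample reads low. Here the cover would be the cell's own sialic acids, which Siglec-1 binds, and neuraminidase corresponds to the alkali or the calcium removal. We should suspect that treated macrophages will look brighter, inviting a false claim of upregulation.

In a mouse lymphoid line overexpressing human Siglec-1, 7-239 staining does rise despite the antibody's tight binding. Clone 7D2, although also ligand-blocking, changes little and better indicates abundance. Macrophages need their own validation, and may show no shift if they are only lightly masked.

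Unlike the serum samples, these cannot all be unmasked, since that would erase the comparison. Instead, stain both groups with each clone in separate tubes, subtract background, and divide treated by buffer-only median fluorescence. A rise largely confined to 7-239 indicates better access to a similar amount of receptor. If both rise substantially, check abundance by surface biotinylation and immunoblotting.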